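To learn which cell lines admit a viral envelope protein, screeners often divide its entry signal by that of a supposedly universal envelope, VSV-G. Yet some lines resist VSV-G while admitting others, probably because its particular route is blocked. Their scores come out inflated.

Skin researchers meet similar trouble when they shine ultraviolet light on one face of a mouse ear and use the other as a control. Deep pigment falls on the shaded face, for unknown reasons, exaggerating the exposed face's gain.

The biology differs, but both comparisons credit the sample with a change that belongs to the yardstick.

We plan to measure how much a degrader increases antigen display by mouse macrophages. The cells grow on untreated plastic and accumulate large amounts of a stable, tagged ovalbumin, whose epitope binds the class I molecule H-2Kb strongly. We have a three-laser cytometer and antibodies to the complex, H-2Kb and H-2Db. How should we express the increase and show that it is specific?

The handiest yardstick, total H-2Kb, includes the very complexes being counted. Like VSV-G or the shaded skin, it would be trusted to hold still. Here it may rise, so dividing by it would shrink the induction, and demanding constancy could condemn a specific effect as general upregulation.

Class I molecules need peptides to travel to the surface and survive there, and supply is probably limiting. A burst from one abundant protein can therefore add complexes as well as replace them, although the evidence is narrow and the size must be measured.

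Compare degrader with vehicle from 30 minutes to a day, including two hours. Subtract the fluorescence of stained antigen-free cells, and report the specific signal and each allotype's total separately. For specificity, look for unchanged H-2Db, which does not bind this epitope, and no response in drug-treated parental cells.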